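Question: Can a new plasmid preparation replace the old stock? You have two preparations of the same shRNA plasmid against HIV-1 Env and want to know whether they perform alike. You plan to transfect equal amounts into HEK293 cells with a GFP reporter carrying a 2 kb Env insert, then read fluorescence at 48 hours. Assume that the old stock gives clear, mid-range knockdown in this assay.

Long inserts behind GFP reduce apparent knockdown for most Env hairpins in transiently transfected HEK293 cells, compared with fragments of roughly 500 bp. That matters when you judge hairpins against a potency cutoff. Here both tubes encode the same hairpin and act on the same site, so any penalty is shared, and there is enough signal to reveal a poor preparation. Keep the 2 kb reporter. Run both stocks together in three transfections with red and empty-vector controls, and accept the new one if they agree within your usual tolerance.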